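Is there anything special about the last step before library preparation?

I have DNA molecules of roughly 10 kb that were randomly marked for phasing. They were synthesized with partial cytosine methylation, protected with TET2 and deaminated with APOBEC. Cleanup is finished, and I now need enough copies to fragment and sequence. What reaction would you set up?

Replace half the dCTP in your PCR with 5-methyl-dCTP, just as you did when creating the marks. That means starting at 100 µM of each, alongside 200 µM each of the other three nucleotides.

It looks unnecessary, because the marks are already permanent. However, long templates converted this way sometimes barely amplify with a conventional mix, and the substitution can turn that failure into a good yield. Methylcytosine still pairs with guanine, so you lose no phasing information.

Pick a long-range polymerase able to read through uracil and use the modified nucleotide. Allow 10–15 minutes per extension at 65–68 °C, inspect aliquots from cycle 15 to cycle 30, and stop as soon as you have enough full-size DNA. If there is too little, try other methylated proportions first. Cooler extension is not an established substitute.

The evidence is thin, with no settled mechanism or optimal ratio. Put an all-ordinary-dNTP control on the same gel, particularly if you are trying a different polymerase or an adapter-ligated whole-genome library.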